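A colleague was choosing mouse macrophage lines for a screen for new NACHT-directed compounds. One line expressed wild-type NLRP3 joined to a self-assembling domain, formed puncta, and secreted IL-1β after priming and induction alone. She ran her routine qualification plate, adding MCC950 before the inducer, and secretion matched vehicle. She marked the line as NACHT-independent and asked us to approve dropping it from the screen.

Keep the line until it has been tested with inhibitors that work differently. Scaffold-driven clustering can defeat MCC950 even on unmutated, pretreated NLRP3, probably by loosening the closed NACHT conformation, although the evidence is limited and indirect. Titrate CY-09 (1.5–6 µM) and oridonin (0.5–2.5 µM), accepting only doses that spare a trimerized pyrin domain. Test a Walker A mutant of the fusion, and verify the MCC950 on R258W. If the alternatives inhibit and the mutant is silent, the line needs NACHT and remains useful, though it may miss compounds that act like MCC950.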